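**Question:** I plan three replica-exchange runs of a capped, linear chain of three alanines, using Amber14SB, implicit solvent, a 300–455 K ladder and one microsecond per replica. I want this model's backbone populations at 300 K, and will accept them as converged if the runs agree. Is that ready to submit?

**Best answer:** You are judging convergence from copies of one protocol, which misleads when a barrier confines every copy to the same region. That happens in small cyclic peptides, where ring closure can force adjacent ψ angles to flip together. Amber14SB runs can then agree on a trapped structure despite reaching 455 K, and the solvent model gets blamed. Such rings call for hotter ladders, other samplers and torsion parameters, and pooled protocols.

Your chain, however, has free ends. Each ψ angle can turn independently, and so short an alanine peptide changes backbone state far faster than your runs last. Submit as planned, discard the equilibration period, and report the 300 K populations with their spread across runs.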